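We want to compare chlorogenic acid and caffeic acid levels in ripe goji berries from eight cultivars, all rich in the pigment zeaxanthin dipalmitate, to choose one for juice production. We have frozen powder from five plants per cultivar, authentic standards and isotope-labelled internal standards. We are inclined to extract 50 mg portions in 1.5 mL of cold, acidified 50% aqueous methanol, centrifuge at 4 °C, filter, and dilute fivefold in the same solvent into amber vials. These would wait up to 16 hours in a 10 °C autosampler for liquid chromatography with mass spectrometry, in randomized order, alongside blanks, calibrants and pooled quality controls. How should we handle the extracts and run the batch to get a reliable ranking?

Each concentration will come from an analyte's peak area relative to its labelled standard, so the ranking holds if that ratio tracks the amount in the powder and stays steady while the vials wait.

The abundant pigment could in principle precipitate in cold vials or foul the column. Zeaxanthin dipalmitate, though, is a carotenoid carrying two sixteen-carbon fatty chains and is essentially insoluble in 50% aqueous methanol. It should stay with the pellet, with stray particles caught by the filter, while the polar phenolic acids dissolve. Diluting in the same solvent leaves solubility unchanged and lowers every concentration fivefold, and the autosampler is warmer than the centrifuge. I see nothing that would drive precipitation.

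Chlorogenic acid can isomerize or hydrolyse to caffeic acid, and both compounds can oxidize, which would distort the comparison. Those reactions are favoured by heat, higher pH or active enzymes. Cold, acidified methanol suppresses them, and amber glass limits light-driven isomerization, so sixteen hours at 10 °C should cost little. Randomization keeps any small drift from lining up with cultivar, and the pooled controls would display it.

Sugars and other extracted compounds could suppress ionization differently among cultivars. However, 50 mg in 1.5 mL diluted fivefold is under 7 mg of fruit per millilitre, sugars elute early on a reversed-phase column, and the labelled standards experience nearly the same suppression as their analytes. The ratios should therefore hold, with five plants per cultivar showing whether differences exceed biological variation.

The plan is sound, and I am confident in running it as described. Add the labelled standards with the cold extraction solvent, centrifuge, filter, and dilute into capped amber vials. Hold them at 10 °C and inject the forty extracts in random order, with the calibrants, blanks and regularly spaced pooled controls. Then rank the cultivars on their mean content of each acid per gram of powder, treating each plant as one replicate.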